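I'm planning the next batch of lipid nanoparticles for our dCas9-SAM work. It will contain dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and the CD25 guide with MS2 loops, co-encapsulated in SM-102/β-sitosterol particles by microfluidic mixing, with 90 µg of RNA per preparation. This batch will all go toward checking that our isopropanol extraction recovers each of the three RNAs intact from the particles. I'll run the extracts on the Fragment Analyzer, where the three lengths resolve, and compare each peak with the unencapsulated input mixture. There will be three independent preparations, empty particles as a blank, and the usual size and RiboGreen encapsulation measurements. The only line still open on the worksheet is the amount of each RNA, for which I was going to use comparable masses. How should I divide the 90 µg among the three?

The Fragment Analyzer detects dye bound to RNA, so peak area roughly follows mass. Comparable masses should therefore give you three peaks that are all easy to measure at one dilution. The guide will be in large molar excess because it is so much shorter than the mRNAs, but that does no harm here. Equal molar amounts would leave it with only a few percent of the total mass and make its recovery the hardest to judge. The best ratio for activating CD25 doesn't bear on this batch, since all of it is going into the extraction check.

The short, structured guide may bind dye differently from the mRNAs, but you are comparing each RNA with itself in the input mixture, so that difference should largely cancel. It may also precipitate less efficiently in isopropanol, while the long dCas9-VP64 mRNA is the most exposed to breakage. Those are the failures you are looking for, and a substantial starting peak for each makes them easier to see. Tens of micrograms per species is far more than the instrument needs, even with poor recovery.

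Your empty particles should reveal any signal contributed by the lipids, RiboGreen will show whether the bulk of the RNA was encapsulated, and three preparations will show how consistent the recovery is. I see nothing here that calls for favouring one RNA, and I am confident that your intended split suits the purpose.

Go ahead with 30 µg each of dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and CD25 guide per preparation.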